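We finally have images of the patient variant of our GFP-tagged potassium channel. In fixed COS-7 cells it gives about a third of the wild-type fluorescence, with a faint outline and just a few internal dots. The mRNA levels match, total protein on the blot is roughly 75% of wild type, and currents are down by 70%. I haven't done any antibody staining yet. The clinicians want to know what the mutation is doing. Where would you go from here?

My best bet is a folding or trafficking defect that leaves fewer channels at the surface. However, fluorescence has fallen further than protein, so you may be missing a diffuse ER pool, channels with misfolded GFP, or a lysosomal pool. Lysosomal GFP can stay dark in fixed, unpermeabilized cells, possibly from residual acidity.

I'd image before and after 20 minutes in 0.25 mg/mL saponin in neutral PBS, looking for new dots, then stain with anti-GFP and a far-red secondary, alongside calnexin or LAMP1. ER overlap suggests retention, while lysosomal overlap suggests increased disposal. Check that your 75% represents full-length protein, too.

Then compare surface levels by biotinylation. About 30% of wild type would explain the currents, whereas normal levels point to gating or conductance. If it's retained, try rescue at 27°C for 24 hours, and coexpress wild type if the patient is heterozygous.

For now, tell the clinicians it causes partial loss of function in cultured cells, with the mechanism unconfirmed.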